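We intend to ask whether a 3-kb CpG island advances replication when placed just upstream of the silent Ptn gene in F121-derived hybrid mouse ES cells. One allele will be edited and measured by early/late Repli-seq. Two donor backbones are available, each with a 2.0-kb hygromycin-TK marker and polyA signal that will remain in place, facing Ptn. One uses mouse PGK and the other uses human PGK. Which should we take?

The choice follows from what contributes to the measurement.

1. Repli-seq counts newly replicated DNA from early and late S-phase cells. For each allele and 50-kb window, define T = log2(early/late), using normalized counts. Earlier replication raises T.

2. The two homologs may differ before any editing. Define D = T(targeted homolog) − T(other homolog), and S = D(clone) − D(parent). S is the shift associated with the insertion.

3. The insertion contains both an island and an active gene. The obvious comparison with parental cells therefore gives S(island plus marker), which cannot tell you which part caused a shift.

4. Separating them requires S(marker alone), measured in two independent clones with the cassette at the same position and orientation. The island's effect in that setting is S(island plus marker) − S(marker alone).

5. This difference is easiest to interpret when S(marker alone) is near zero. Otherwise, you are testing the island in a domain that has already moved earlier, although your question concerns a late one.

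6. At this site, the short mouse PGK cassette advances timing and the human PGK cassette causes no detectable advance. The reason is unresolved, but the choice needs only the difference itself. Human PGK gives lower marker expression, yet supports selection in 350 µg/mL hygromycin.

7. The marker term belongs to the whole transcription unit in its location. Human PGK also advances timing when it drives the 96-kb Ptn gene, and another locus or construct may change the ranking. Keep the polyA signal and measure the term in your own clones, adding multi-fraction Repli-seq if a small shift in very late DNA would matter.

Take the human PGK backbone and make the marker-only clones alongside the island clones. Conclude that the island advances replication only if the difference in step 4 is positive and exceeds replicate variation.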